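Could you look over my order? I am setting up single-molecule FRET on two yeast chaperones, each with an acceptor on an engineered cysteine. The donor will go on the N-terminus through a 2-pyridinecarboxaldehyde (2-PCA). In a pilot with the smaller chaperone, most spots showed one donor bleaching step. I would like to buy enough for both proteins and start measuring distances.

Hold the order. One bleaching step cannot locate a dye, and 2-PCAs can attach persistently outside both the N-terminus and lysines, though how often is unknown. Placement and lifetime depend on the pairing, so try several 2-PCAs and a triazolecarbaldehyde on each chaperone. Compare intact masses before and after a day's cold dialysis. If extra donors remain, doubt the single-donor molecules too, and map them by tandem mass spectrometry or switch reagents. Follow dye loss under dialysis, then buy whatever keeps the most correctly placed single donor on each protein until imaging.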